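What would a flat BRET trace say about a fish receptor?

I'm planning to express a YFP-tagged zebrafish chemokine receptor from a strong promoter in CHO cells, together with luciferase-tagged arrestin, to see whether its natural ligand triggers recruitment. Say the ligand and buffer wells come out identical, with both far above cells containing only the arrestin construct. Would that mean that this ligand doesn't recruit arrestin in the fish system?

People usually read "same as buffer" as inactive, but that overlooks your raised baseline. With human P2Y1 in HEK293T cells, abundant receptor recruits arrestin beforehand and hides the agonist response. For your receptor, that is a risk to check.

Keeping arrestin fixed, compare your current receptor DNA with 10-fold and 100-fold less. Read buffer, ligand and an inverse agonist, if one exists, at each level. A baseline that falls with inverse agonist, plus a ligand response emerging with less receptor, shows masking. If a response emerges, work where it is clearest and reproducible.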